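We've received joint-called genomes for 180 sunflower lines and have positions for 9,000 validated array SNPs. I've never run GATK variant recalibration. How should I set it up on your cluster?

Your 9,000 sites can be enough for VQSR, but clean them first. Validated SNPs can still be poorly called in your data, teaching the model to accept artifacts and lowering its cutoff. I don't know your cluster, but try GATK4 with 16 GB per job.

1. Confirm that the array positions match your assembly, then extract those SNPs from your joint calls with SelectVariants.
2. Use VariantFiltration to flag QD < 2, FS > 60, SOR > 3, MQ < 40, MQRankSum < -12.5 and ReadPosRankSum < -8. Adjust cutoffs against annotation plots.
3. Remove flagged sites, plus those above twice the median depth, since sunflower repeats collapse.
4. Run VariantRecalibrator on all raw SNPs with the survivors (training=true, truth=true, prior=15), your strongest calls (training only, prior=10), those six annotations and --max-gaussians 4.
5. Run ApplyVQSR at 99.0.

The gain varies, so compare Ti/Tv and recovery of withheld array sites against hard filtering all SNPs (steps 2 and 3), which is also your fallback.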